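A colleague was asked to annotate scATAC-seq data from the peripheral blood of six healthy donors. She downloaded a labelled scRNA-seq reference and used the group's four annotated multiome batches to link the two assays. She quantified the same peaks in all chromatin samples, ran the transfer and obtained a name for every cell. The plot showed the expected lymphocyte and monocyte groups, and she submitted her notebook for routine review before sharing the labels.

Review: The multiome is the right link, but I would rerun this with gene activity as its ATAC modality. Peaks are tempting because they preserve distal enhancers and paired cells remove any need to match features. However, each cell misses most of them. Gene totals are less sparse, which probably explains why they can give more accurate labels. A plausible plot will not tell you how many cells are misnamed.

The main change is to recount fragments over each gene and the 2 kb upstream of it. Use exactly the same intervals and normalization for the multiome and the donors.

Next, build Y with one column for each of the K reference types, entering +1 for a cell's own type and −1 elsewhere. Fit the partial least squares model Y ≈ X_ref B to normalized expression, cross-validating the component count from a starting value of K. Multiply the multiome expression by B and rescale to get scores S. Do not convert these to hard labels. Fit another partial least squares model, S ≈ Z_bridge C, on multiome gene activity. Finally, multiply donor gene activity by C, rescale, and name each cell after its largest score. Setting negative scores to zero usually helps any later clustering.

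Please then test both versions. Reduce the reference and multiome annotations to shared categories. Give each batch a turn as the bridge while predicting the remaining three without their RNA. Calculate the fraction misclassified within each type and average those fractions, so that abundant T cells cannot hide failures in dendritic cells. Settle normalization the same way.

The case for gene activity rests on little evidence and is firmest for broad types. If better-selected peaks win your test, use them. Keep the peak matrix regardless for work on specific regulatory elements.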